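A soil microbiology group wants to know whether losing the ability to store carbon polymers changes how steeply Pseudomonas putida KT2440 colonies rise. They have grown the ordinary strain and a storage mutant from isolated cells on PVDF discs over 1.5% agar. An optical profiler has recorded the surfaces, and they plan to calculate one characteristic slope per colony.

Consider how a slope arises. If descendants move only by pushing one another, no horizontal direction is favored, and a round mound develops. With peak height H and radius R, its mean slope is H/R.

Now let some descendants swim before settling. The radius becomes R(θ), and the slope H/R(θ) depends on both direction and chance. Stiff agar cannot exclude this, since the bacteria live on top of the disc. Motile E. coli K-12 forms uneven, inconsistent colonies in this arrangement, and P. putida also has flagella.

It follows that swimming should be removed genetically:

1. Delete the flagellin gene, *fliC*, leaving adhesin and matrix genes alone.
2. Make the storage mutation in that background, with the ΔfliC parent as its reference.
3. Grow well-separated founders to equal ages.
4. Average slopes only once outlines are circular and profiles agree across directions and replicates.

Support for this remedy comes from E. coli, so begin by imaging P. putida with and without *fliC*. Flagella can also contribute to the matrix, which makes the deletion unsuitable if the question concerns native architecture that depends on them.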